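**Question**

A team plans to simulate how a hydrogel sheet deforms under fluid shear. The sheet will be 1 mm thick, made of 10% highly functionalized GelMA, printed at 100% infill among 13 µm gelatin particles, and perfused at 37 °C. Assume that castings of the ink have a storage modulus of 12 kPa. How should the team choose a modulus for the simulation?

**Model answer**

The available value describes a different class of specimen from the one being modelled. Estimates built on such a value inherit its source's composition and lean towards it. Similarly, expectations drawn from broth can badly undercount bacteria in clear-looking soft agar, possibly in part because hazy agar hides more cells.

Here, starting from dense cast gel and allowing modestly for dilution and pores gives about 4 kPa. That is too high, so the simulation would understate deformation.

Printing this ink in a gelatin bath can lower its modulus more than 16-fold and roughly double its swelling. Particles probably become embedded and melt out, whatever the infill. The team should divide by 15–20 and treat 0.6–0.8 kPa as an order-of-magnitude placeholder, since the evidence covers one formulation. They should then measure three independent print batches after bath removal, alongside castings, at 37 °C, 1% strain and 0.1 rad/s. The printed mean and its spread belong in the final model.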